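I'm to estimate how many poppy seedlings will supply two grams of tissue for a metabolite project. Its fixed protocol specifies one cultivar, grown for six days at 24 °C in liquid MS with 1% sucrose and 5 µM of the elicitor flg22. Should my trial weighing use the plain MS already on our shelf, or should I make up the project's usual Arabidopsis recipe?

A setting is being carried between species, and an effect measured at one setting can shrink or reverse at another. In platelet testing, the better of two diluents apparently changes with how long the blood has rested, for unknown reasons. Here, sucrose can mask flg22 growth inhibition, making a responsive poppy seem insensitive.

But that misleads only if I draw conclusions beyond the conditions tested. I need the harvest weight under a fixed protocol. If sugar keeps my treated seedlings heavy, it will do so in the real harvest too.

I'll make up the usual recipe with 1% sucrose, weigh at least eight treated seedlings on day six, and divide two grams by their mean weight.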